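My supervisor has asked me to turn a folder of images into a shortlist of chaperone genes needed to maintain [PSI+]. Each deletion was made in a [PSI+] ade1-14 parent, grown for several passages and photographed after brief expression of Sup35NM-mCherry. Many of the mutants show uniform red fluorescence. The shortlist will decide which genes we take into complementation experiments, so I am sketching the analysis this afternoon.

A quick shortlist would credit genes with maintaining the prion when their deletion strains may never have lost it. Sup35NM-mCherry generally looks uniform even where [PSI+] persists. The likely reason is that the fusion gets cut, leaving less intact reporter and a haze of fluorescent fragments unable to aggregate. I must mark these mutants as unresolved and establish their status first.

1. I will replace the reporter with Sup35NM-GFP, or with Sup35NM-TagRFP-T in any strain where green is taken. Everything else depends on this. Adding MG132 or knocking out PEP4 or PRB1 is no shortcut, as these do not bring foci back.

2. I will put the identical construct into the verified [PSI+] parent and a [psi-][pin-] derivative. Both go into every session, induced beside the mutants with 50 µM copper sulfate.

3. I will use the earliest time at which the parent shows unmistakable foci. A session in which the parent stays uniform cannot support any claim of prion loss.

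4. I will calculate the share of cells with foci for each mutant and judge it against both controls. I will keep rings and rods out of that share and record them separately. A mutant that lost [PSI+] but kept [PIN+] could build them during induction.

5. I will check the calls by semi-denaturing agarose electrophoresis of uninduced cultures. Real loss should remove SDS-resistant Sup35. For mutants that still suppress ade1-14, I can also ask whether suppression vanishes after three passages on 4 mM guanidine hydrochloride, which would indicate that they had kept the prion.

6. I will shortlist a gene only when the new images and the independent test agree on loss.

In my report I will describe cleavage as probable, since it is unproven and the protease is unknown. The concern is established for overexpressed Sup35NM with a C-terminal tag and a two-residue linker. Imaging our parent with each reporter will show how our own plasmid behaves.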